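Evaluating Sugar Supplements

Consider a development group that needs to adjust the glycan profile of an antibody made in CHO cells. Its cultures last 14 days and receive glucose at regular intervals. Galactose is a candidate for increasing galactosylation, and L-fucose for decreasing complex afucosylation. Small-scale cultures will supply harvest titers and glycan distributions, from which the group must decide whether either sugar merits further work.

The customary screen adds each candidate as a bolus while glucose feeding continues in full, and its weakness is that it can discard useful sugars. Galactose and fucose may appear nearly inert in that format, yet act when they replace a substantial portion of the glucose. At high replacement in plates, each moves its target by about a quarter of the control value. Whether the difference arises from sugar ratio, total dose or timing is unknown. Results also vary between laboratories, so the regimens should be compared in the line of interest.

Begin by defining the feeds. If S is the normal glucose amount per feed and f is the fraction replaced, each feed contains f × S of candidate and (1 − f) × S of glucose. Specify a mass or molar basis. Start on day 4 or day 7, using a twofold series descending from 83.3% galactose or 66.6% fucose.

Run these cultures in replicate beside glucose-only controls and the customary bolus. To determine whether glucose reduction itself matters, also give the replacement dose and schedule with full glucose. Follow viability, osmolality and residual glucose throughout, and try a lower fraction if glucose is depleted.

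At harvest, subtract high-mannose species from total afucosylated species before normalizing to controls, since fucose also reduces high mannose. Then weigh each shift against titer. In plates, 66.6% fucose reduces titer, whereas 33.3% preserves it and gives about half the shift. The highest level does not necessarily give the greatest shift in bioreactors, where hits should be confirmed with the production line.

A bolus that works should be retained. When only replacement succeeds, select the lowest fraction that provides a useful change at acceptable titer. Classify a sugar as inactive under the tested conditions only when every regimen fails.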